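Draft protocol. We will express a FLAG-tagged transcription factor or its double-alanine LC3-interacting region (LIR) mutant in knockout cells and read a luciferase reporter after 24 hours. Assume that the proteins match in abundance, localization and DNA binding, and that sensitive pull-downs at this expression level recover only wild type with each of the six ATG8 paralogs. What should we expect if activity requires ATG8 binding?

Comments. An unstable mutant is the obvious worry, but equal abundance answers it.

The design also treats a small change as fully off, which misleads when a remnant can drive the readout. A leaky promoter in the archaeon Haloferax, for instance, gives fluorescent spots without inducer, probably because a spot takes little protein. Likewise, a double-alanine mutant can lose LC3B yet keep most other ATG8 partners and its function, which normally justifies building a core-and-flank deletion too.

That failure requires a paralog that still binds, and this mutant has lost all six. Expect reduced reporter activity if binding is required, and proceed as drafted.

1. Transfect wild type, mutant and empty vector in parallel.
2. Read luciferase at 24 hours.
3. Compare normalized activities, treating the mutant as binding-deficient.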